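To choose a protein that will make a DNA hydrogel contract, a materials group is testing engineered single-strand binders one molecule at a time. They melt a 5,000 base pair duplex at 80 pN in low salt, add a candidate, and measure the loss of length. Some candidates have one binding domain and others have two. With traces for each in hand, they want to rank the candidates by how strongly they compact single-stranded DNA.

The ranking depends on what sets tether length. One strand under force F extends by

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

In 50 mM sodium, typical values are L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm.

Peeling normally leaves a slack complement attached. Suppose a candidate fastens it alongside a fraction f of the loaded strand. Both strands there carry F/2, so the mean extension becomes (1 − f)x(F) + f·x(F/2). Subtracting this from x(F) gives

shortening = f[x(F) − x(F/2)].

At 80 pN, this reaches about 0.05 nm/nt. These tethers can therefore lose up to roughly 250 nm without compaction, and the apparent winner may simply be the best strand coupler. The derivation does not hold for a lost complement, two initially taut strands or base-paired S-DNA.

Compare each signal with that prediction. Because duplex traces cannot establish which candidates couple strands, retest them all after digesting the complement, keeping force and buffer unchanged and checking occupancy. Rank them on those single strands, including lower forces, where tension suppresses compaction less.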